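A protein chemist would naturally assume that a floppy fragment has nothing to lose from purification in denaturant. I read, though, that one with two binding motifs can emerge with the weaker motif barely engaging, possibly because local structure fails to return. The stronger motif still binds and hides the damage.

Then there is Bcl-xL, which can stop inhibiting a calcium channel once its membrane anchor is removed, perhaps through losing position or contacts. Its relative Bcl-2 tolerates the same cut. In both cases, a convenience of preparation strips away support that an interaction needs.

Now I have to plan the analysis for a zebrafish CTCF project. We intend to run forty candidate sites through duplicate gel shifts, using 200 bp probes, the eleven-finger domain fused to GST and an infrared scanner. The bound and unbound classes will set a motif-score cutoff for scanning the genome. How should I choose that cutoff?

Our domain is another convenient preparation, with its flanks gone like that anchor. Sites that still shift could reassure me falsely, as the stronger motif does. If real sites land in the unbound class, I may set the cutoff too high and undercount across the genome.

I know that Drosophila CTCF's fingers miss sites that its full-length protein shifts, for reasons still uncertain. Bcl-2 reminds me that relatives differ, so for zebrafish I can only suspect it.

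Before fitting anything, I'll try making full-length GST-CTCF in E. coli, which works for the fly protein. I'll confirm that it is intact and compare both constructs at equal molarity (picomoles equal nanograms divided by kDa), with GST-only and unrelated-probe controls. Fingers-only blanks stay unclassified. A site enters the unbound class only after failing a full-length titration that shifts a known site.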